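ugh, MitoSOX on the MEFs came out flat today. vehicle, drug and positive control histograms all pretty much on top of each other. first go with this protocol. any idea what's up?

On a first run, my bet is that the dye didn't load or had gone off. Overlay your stained vehicle on unstained cells, since that separates the main possibilities.

If they match, check that you read it in a PE-like channel (around 585/42) and didn't fix the cells. Then dissolve a fresh 50 µg vial in 13 µL dry DMSO for a 5 mM stock. Stain at 1 to 2.5 µM in warm, serum-free HBSS with calcium and magnesium for 20 minutes at 37°C in the dark, wash and run promptly.

If everything is very bright, suspect oxidized probe or overloading, which stains nuclei and buries differences. Use fresh dye at 0.5 to 1 µM, keep the peaks on scale and exclude dead cells with DAPI, since PI overlaps.

If vehicle sits moderately above unstained, the positive control probably failed. Try 10 µM antimycin A for 30 minutes, present during staining, with 50 µM menadione for 30 to 60 minutes as a fallback. Peroxide is unreliable because MitoSOX responds poorly to it directly.

Before repeating the drug, run just unstained, vehicle, antimycin and menadione at two dye concentrations, and keep whichever separates best. Today's result doesn't count against the drug yet.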